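When does a marker stop counting the cells it is named for?

Ecologists track photosynthetic cryptophyte algae by sequencing a ribosomal gene and discarding known non-photosynthetic lineages. Other cells without chloroplasts are probably classified among those retained, so the reads can overstate the photosynthetic population.

Cell biologists converting rat fat stromal cells into myelin-forming cells often score the marker O4. However, one reprogramming factor, Sox10, induces O4 without completing the conversion, which flatters inadequate recipes. Both totals include unintended contributors.

**Exercise**

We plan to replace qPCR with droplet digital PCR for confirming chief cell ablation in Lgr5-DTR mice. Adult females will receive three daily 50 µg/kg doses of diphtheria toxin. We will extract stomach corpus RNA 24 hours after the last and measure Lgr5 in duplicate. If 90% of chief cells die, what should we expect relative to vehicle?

**Solution**

One transcript represents a population in altered tissue, where other cells may supply it. Pooled RNA hides its sources, as algal reads do, and injury, like Sox10, can switch the marker on. Surviving gland and isthmus cells apparently raise Lgr5, probably prompted by stromal R-spondin 3, so killing would be underestimated.

Lgr5 can even remain at control levels with chief cells almost gone, and counting the same transcripts in droplets should not help. Results vary between laboratories, so check by staining for gastric intrinsic factor (GIF). Judge ablation by GIF-positive cells per vertical gland, provisionally requiring 80–90% fewer than in vehicle controls.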